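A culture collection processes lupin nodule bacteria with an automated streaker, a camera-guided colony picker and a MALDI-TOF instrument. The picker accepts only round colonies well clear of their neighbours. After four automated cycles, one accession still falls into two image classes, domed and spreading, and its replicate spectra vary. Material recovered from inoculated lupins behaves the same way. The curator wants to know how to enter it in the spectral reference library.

Question 1. Do four automated cycles and a plant passage justify a single entry with two morphologies?

Answer. No. The camera sees a colony's outline and cannot tell how many cells founded it. Different bacteria that stick together can form one round colony, which the robot transfers just as a hand-held loop would. Both can also occupy one nodule, even if one cannot induce it. The accession is a suspected mixture, and its spectra could be composites.

Question 2. What should be done before it goes back on the instrument?

Answer. Begin with BOX-PCR on at least three separately grown cultures, giving weight to broad disagreement and little to one variable band. Then supply what the robot lacks, which is vigorous dispersal. Vortex a single colony in buffered sodium deoxycholate at maximum speed for five minutes. This treatment has only slight supporting evidence and no settled concentration, so run a dilute series with a detergent-free control. Choose a condition that leaves both classes alive, because the death of one would imitate purification.

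Dilution-plate, and delay final imaging for at least a week. A two-day scan would catch fast growers but miss bradyrhizobia, which need five days or longer. Pick several colonies per class and check that their descendants show one morphology and a consistent fingerprint.

Question 3. What decides the final entry?

Answer. Inoculate lupins with each line separately, including uninoculated plants, and check that nodulating lines return only their own class. Retain non-nodulators as possible companions. Identify all lines by 16S rRNA sequencing and fresh spectra, and screen unexpected nodulators for nodC and nifH. Compare fingerprints even when species names agree.

True-breeding, genetically distinct lines get separate entries as co-isolated strains, with all earlier measurements repeated. Genetically matched classes may be dimorphic, especially if both reappear from thoroughly dispersed cells. In the meantime, the record should list two colony types of unresolved purity.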